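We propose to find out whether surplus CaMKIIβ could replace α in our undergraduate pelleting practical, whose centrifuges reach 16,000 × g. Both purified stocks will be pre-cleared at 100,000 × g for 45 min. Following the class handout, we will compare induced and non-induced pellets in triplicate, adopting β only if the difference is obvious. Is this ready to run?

Review: Old aggregates might seem a threat, but your pre-clearing removes them. More interesting is that a test tuned to one subject is being applied to another, which can make a modest response look like none. A guidance protein dose that repels some neurons can likewise leave others apparently indifferent, although they respond to more.

Expect that here. Induced β clusters, probably smaller or looser, largely escape 16,000 × g, although 30 min at 100,000 × g reveals them. This would spoil a claim about whether β clusters at all. But you ask only what students will see with their own centrifuges, and clusters that stay suspended are useless to them.

Run it as written, with α alongside. If β gives no obvious induced pellet, record it as unsuitable for this practical and keep α.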